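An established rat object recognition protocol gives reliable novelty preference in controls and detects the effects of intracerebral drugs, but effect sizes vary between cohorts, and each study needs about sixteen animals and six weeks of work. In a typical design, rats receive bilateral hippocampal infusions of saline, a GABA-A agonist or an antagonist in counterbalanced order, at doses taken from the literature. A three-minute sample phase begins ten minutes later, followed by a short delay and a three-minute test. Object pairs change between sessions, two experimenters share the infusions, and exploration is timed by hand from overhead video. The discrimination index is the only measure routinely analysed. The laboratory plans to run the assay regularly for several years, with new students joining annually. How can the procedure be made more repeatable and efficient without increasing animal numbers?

My first change would be a fixed, validated set of object pairs, because differences in object appeal can rival a drug effect. Screen them in untreated rats already available, keep pairs that attract ample and equal exploration, and counterbalance pair, novel object and side against treatment.

Before running anything new, fit a mixed model to your existing data, including treatment, object pair, experimenter, session order, cohort and rat. That will show which of the following deserve most effort.

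- Automate scoring with DeepLabCut or SLEAP, validated against blind hand scoring, to save hours and prevent drift between students. Count the nose within 2 cm and directed at the object, excluding climbing.
- Analyse sample exploration, total test exploration and locomotion too, since a lower index can reflect poor sampling, hyperactivity or sedation. Inspect one-minute bins, because novelty preference often fades, then fix the window for future studies.
- Establish your own dose-response curves, since literature doses may sit where small delivery differences matter greatly. Use single-use aliquots. In the ventral hippocampus, even a nominally subconvulsive 100 to 150 ng of picrotoxin per side can cause seizure signs and reduce sampling, which could inflate a deficit. This varies between labs, so check your videos for wet dog shakes, twitching and wild running, and see whether the deficit tracks them. Lower the dose if they appear.
- Keep each rat with one experimenter, and standardise infusion rate, injector dwell time and the interval to testing. Verify flow every time and map cannula tips.
- Fix handling, habituation, lighting, time of day and exclusion rules, such as convulsions or under 5 seconds of exploration in either phase. Have new students pass a mock infusion, score reference videos and learn to log seizure signs from infusion through testing.

The largest efficiency gain is likely to come from a continual trials apparatus, in which rats shuttle between a holding area and the arena. Averaging several trials per infusion reduces noise and may allow fewer animals. It requires pretraining and more objects, and trials must fit within the drug's active period, so check that it reproduces your agonist effect before switching.

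If rebuilding is impractical, end the sample phase after a fixed amount of exploration, such as 25 seconds with a five-minute cap. Either way, chart saline performance across cohorts to catch drift early.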